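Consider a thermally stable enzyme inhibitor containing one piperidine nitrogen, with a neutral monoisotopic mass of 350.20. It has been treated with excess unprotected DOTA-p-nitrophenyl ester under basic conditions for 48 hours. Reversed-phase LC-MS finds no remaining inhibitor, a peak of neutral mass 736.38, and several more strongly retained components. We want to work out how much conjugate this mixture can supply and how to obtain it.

Stir the still-basic mixture at 70 °C for about 3 hours before HPLC, provided it contains the masses derived below.

Forming the amide adds DOTA (404.19) less water (18.01), or 386.18, giving 736.38. DOTA has four carboxylic acids, and the amide occupies one. Each remaining acid could be esterified with p-nitrophenol, adding 139.03 − 18.01 = 121.02. Hence M(n) = 736.38 + 121.02n, with n at most 3, predicting 857.40, 978.42 and 1099.44. Masking acids with aromatic groups also predicts longer retention. The ester assignment is presumed, and how the groups get there is unknown.

Let x(n) be the molar amount of each form. Immediate purification can supply at most x(0). Warm base cleaves nitrophenyl esters far more readily than amides, so heating raises the ceiling to x(0) + x(1) + x(2) + x(3). If half the conjugate is masked, skipping this step loses half. UV areas only approximate these amounts, as the added groups absorb.

It follows that concentration and acidification should come afterwards, and that heating is pointless when only x(0) is present. Verify that the three heavier masses disappear and 736.38 increases, then purify on C18.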